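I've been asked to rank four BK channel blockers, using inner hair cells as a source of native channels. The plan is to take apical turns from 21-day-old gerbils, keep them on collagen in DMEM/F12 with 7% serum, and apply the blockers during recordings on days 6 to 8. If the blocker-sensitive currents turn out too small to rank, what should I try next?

Before reaching for higher doses, I should notice that I'd be storing a specialised cell for a week away from its normal surroundings. Where a mature trait depends on continuous input, removing the input can undo the trait while the cell stays alive.

Here the input is the depolarising current through transducer channels that are open at rest. The hair bundles normally sit in endolymph, which has very little calcium. My medium has about 1.1 mM, enough to close most of those channels. I could dismiss four good blockers because their target had gone.

These cells stay recordable for at least eight days, but in ordinary medium the fast BK current disappears by about day 5, and the immature inward rectifier returns. So my next move is to buffer free calcium to about 40 µM from plating, with roughly 2.2 mM HEDTA, checked for our medium. That should retain more BK, though perhaps not all. Before applying any blocker, I'll measure the current near −25 mV, 0.7–1 ms after stepping from −84 mV, and compare it with fresh tissue.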